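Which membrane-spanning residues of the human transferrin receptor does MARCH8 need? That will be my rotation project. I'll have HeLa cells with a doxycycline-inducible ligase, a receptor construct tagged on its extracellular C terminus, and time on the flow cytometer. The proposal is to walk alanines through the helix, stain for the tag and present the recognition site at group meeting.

The standard reading would label every resistant alanine mutant a required residue, but resistance can also arise at positions whose native side chains are dispensable. To see which applies here, I'll replace the entire helix with an equally long run of valines, preserving its flanks.

My scan will also cover five extracellular and three cytoplasmic neighbors. This receptor's tail is N-terminal, so my resistant control needs a deletion of the ubiquitin-accepting region that preserves membrane anchoring.

I'll compare wild type, polyvaline and a resistant mutant after two days with and without 500 ng/ml doxycycline. Using geometric mean tag fluorescence, susceptibility is 1 − (log P − log B)/(log M − log B), for induced (P), uninduced (M) and untransduced (B) cells.

Poor surface expression means choosing another scaffold. Good expression with resistance means confirming sensitivity to another ligase and adding residues back. Any native valines go untested by this swap. If MARCH8 still removes the polyvaline receptor, I'll tell the group that certain substitutions impair downregulation but that the residues I replaced are not required.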